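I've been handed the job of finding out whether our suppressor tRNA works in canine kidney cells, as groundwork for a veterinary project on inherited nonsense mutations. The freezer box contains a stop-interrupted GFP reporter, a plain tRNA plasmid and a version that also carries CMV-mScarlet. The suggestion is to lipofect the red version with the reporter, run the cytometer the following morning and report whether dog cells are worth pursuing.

If I saw many red cells and hardly any green ones, I would be tempted to blame the species. But the vector could produce that picture. The tRNA depends on Pol III, and a strong Pol II cassette on the same DNA can shrink the responding population severalfold, to fewer than one cell in fifty by 20 hours. The marker can look healthy, as can the brightness of the cells that do respond. Pointing the genes toward each other is no remedy.

That knowledge rests on limited work in human cells, so I need to check it here. I'll compare the plain plasmid, the red version and the plain plasmid with a separate marker. Every well gets the same reporter dose, with tRNA plasmid copies matched and promoterless filler equalizing mass. Reporter plus marker alone will define background. A red version with its promoter disabled will distinguish cassette activity from plasmid length.

At 12 and 20 hours, I'll calculate the green percentage of all live cells and list brightness separately. My verdict on dog cells will rest on the plain plasmid.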